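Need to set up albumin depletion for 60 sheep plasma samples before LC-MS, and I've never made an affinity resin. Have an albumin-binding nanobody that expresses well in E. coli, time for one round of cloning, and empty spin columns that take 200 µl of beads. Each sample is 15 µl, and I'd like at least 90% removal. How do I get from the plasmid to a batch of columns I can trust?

I'd couple His-tagged nanobody to NHS-activated agarose in one batch and use each column once. Covalent attachment keeps nanobody out of your LC-MS, and single use avoids carryover. First confirm that it binds sheep albumin, for example by a small plasma pull-down on nickel beads, because species cross-reactivity varies.

Each sample contains about 0.5 mg of albumin, or 8 nmol. At 3 to 4 mg of nanobody per ml of resin, a 200 µl bed carries roughly 40 to 50 nmol, leaving room for some to be inactive. Allowing for tests and repeats, you need 15 ml of resin and about 60 mg of nanobody. A dextran-binding fusion would save you the purification and coupling, but it may saturate the beads at too low a density for so small a bed, even with each nanobody better oriented.

Use your cloning round to add a short C-terminal linker with a few lysines and a His tag, keeping your current expression system. Purify on nickel and dialyse thoroughly into 0.2 M sodium bicarbonate, 0.5 M NaCl, pH 8.3, since Tris and imidazole interfere with coupling. Trial 1 ml of resin first. Wash it with ice-cold 1 mM HCl, add the protein immediately, and mix for two to four hours at room temperature. Block with 0.1 M Tris at pH 8.5 for two hours, wash alternately at pH 4 and 8.5 three times, and store cold in PBS with azide. Check coupling on a gel, because released NHS absorbs at 280 nm.

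Rinse each column with PBS, apply 15 µl of plasma diluted to 200 µl, and mix for 30 minutes. Spin gently and pool the flow-through with two 200 µl washes. Test 10, 15 and 25 µl of pooled plasma, measuring residual albumin by sheep albumin ELISA or against input dilutions on a gel. Scale up if 25 µl still gives 90% removal, then check three finished columns by LC-MS, and include pooled plasma controls among your samples.

If depletion falls short, couple more nanobody or use less plasma. If coupling inactivates it, a C-terminal cysteine on iodoacetyl resin gives oriented attachment, so consider cloning that version in parallel.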